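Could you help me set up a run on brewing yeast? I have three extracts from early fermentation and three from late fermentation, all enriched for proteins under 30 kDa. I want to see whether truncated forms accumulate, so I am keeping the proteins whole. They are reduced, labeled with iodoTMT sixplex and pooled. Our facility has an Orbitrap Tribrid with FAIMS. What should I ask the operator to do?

Above all, ask for two MS2 scans on each precursor: CID at 25% normalized energy to identify it, and HCD at 80% to read the channels. The operator may suggest stepped HCD at 30/40/50%, but whole proteins need far harder collisions to give up reporters than to give useful sequence ions. You could get believable ratios while fully quantifying only a quarter of your cysteine-containing identifications. The paired scheme costs around 30% of identifications and roughly doubles what you can quantify.

Request a 2 m/z isolation window, since going much narrower loses signal for little benefit. Also step the FAIMS compensation voltage, which can raise the yield substantially and reduces ratio compression.

Afterward, use FLASHDeconv to merge reporter intensities from all scans matching in deconvolved mass within 10 ppm and 30 seconds. Keep proteoforms that have both a cysteine and six reporters. Truncated forms lacking cysteine cannot be quantified this way.

Expect about 40% of cysteine-containing identifications to remain incomplete. That guidance comes mainly from bacteria, so count the incomplete ones in a first yeast injection.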